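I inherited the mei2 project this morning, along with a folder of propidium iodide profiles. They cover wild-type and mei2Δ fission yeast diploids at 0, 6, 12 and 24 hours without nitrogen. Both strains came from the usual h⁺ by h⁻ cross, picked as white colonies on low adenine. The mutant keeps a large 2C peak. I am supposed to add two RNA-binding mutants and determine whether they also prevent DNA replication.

I should rebuild everything from mat1-P H1Δ17 and mat1-M H1Δ17 parents, with natMX beside one allele and hphMX beside the other, and select for both resistances. The deletion stops mating-type switching, and the drugs ensure that each diploid has P and M.

White colonies only tell me that the ade6 alleles complement. Those cultures can still hold cells that mate, adding high-DNA events, and cells expressing one mating type, which should sit at 2C regardless of my mutation. That undermines my supposed negative control, since mei2Δ diploids do replicate once the mixture is controlled. I will use mei3Δ for 2C arrest instead.

Each mei2 allele needs to go into both prototrophic parents under a third marker. After a day on malt extract, I will streak onto yeast extract with both antibiotics and start cultures from fresh colonies.

I cannot be certain that switching explains the old profiles, so I want map3 and mam1 promoter reporters to show both programs active in individual cells. I also need microscopy, because a 4C cell could be heading for septation.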